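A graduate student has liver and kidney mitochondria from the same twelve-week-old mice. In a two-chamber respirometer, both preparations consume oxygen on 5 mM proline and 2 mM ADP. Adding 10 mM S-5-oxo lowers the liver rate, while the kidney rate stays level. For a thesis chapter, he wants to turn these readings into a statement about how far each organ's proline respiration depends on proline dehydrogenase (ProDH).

Write the starting rate as J₀ = B + P, where P depends on ProDH and B does not. If an inhibitor removes a fraction f of P, the new rate is J₁ = B + (1 − f)P. Subtraction gives

J₀ − J₁ = fP.

Reading the drop as P assumes that f is one, and comparing organs assumes that they share the same f. For 10 mM S-5-oxo, however, f is appreciable in mouse liver and close to zero in kidney. The level kidney trace is therefore compatible with any P. Each step follows from this.

First, make f large in both organs by switching to tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM. A drop that grows with dose reveals P, and the largest drop gives a lower bound on it. Retain liver as the positive control for S-5-oxo.

Second, keep the other terms stable. Proline competes with the inhibitor and changes f, so leave it at 5 mM with 2 mM ADP. Withhold glutamate and malate, which swamp P, and succinate, whose synergy with proline spoils the simple sum.

Third, verify inhibition independently at matched doses. Permeabilize 0.25 mg mitochondria with 10 µg alamethicin in 50 mM phosphate, pH 7.4, plus 1 µM cytochrome c and 10 mM proline. Following 30 minutes at 25 °C, mix in half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Let it stand 30 minutes and zero on a proline-free blank. Beer's law gives product in mM as A440/(2.58 × path length in cm).

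Fourth, test the route. ProDH passes electrons through ubiquinone to complex III, so polarization should persist with rotenone and atpenin A5 but fail with myxothiazol. Sensitivity to THFA then assigns it to ProDH.

Why f is so small for S-5-oxo in kidney is unknown, and the evidence comes from a single laboratory. He can check whether less proline or longer exposure raises it.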